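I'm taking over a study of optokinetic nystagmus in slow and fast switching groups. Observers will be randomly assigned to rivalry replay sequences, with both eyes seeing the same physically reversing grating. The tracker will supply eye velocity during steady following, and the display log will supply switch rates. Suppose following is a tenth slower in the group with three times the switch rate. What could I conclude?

I'd be quoting a ratio of event rates from an eye movement experiment, so I should ask what does the counting. When switches are inferred from nystagmus, low rates tend to read high and high rates low, even with correlations around 0.9. Probably the detector adds false events evenly while dropping a share of real ones. An apparent tripling could then conceal something larger.

All of that requires a fallible detector between the events and their total. Here the computer makes each reversal and logs it, so nothing is missed or invented, and threefold means threefold. Given a suitably narrow confidence interval, I could conclude that tripling the physical reversal rate slows following by about a tenth under these conditions. I'll use the logged rates as they stand.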